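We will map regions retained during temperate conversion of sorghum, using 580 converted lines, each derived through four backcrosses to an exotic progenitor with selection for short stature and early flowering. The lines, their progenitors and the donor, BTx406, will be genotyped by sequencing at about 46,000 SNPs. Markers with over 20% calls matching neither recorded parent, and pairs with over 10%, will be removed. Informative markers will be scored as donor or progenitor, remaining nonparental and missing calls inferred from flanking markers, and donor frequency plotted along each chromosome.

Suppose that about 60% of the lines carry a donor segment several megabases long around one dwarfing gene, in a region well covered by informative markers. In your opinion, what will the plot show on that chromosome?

Each backcross to the exotic progenitor halves the expected donor contribution at unselected loci, leaving roughly 3% after four rounds. Selection for short plants keeps donor dwarfing alleles, along with their flanking DNA. Because recombination breakpoints differ among lines, the retained segments overlap most near the selected gene and progressively less on either side.

Calls matching neither parent deserve a moment's thought, since a wrong pedigree or contaminated seed could lead to misassigned ancestry. To create or move a peak of this size, though, errors would have to mimic donor alleles across the same several megabases in a large share of 580 lines. The worst markers and pairs are removed, and the remaining nonparental calls are inferred from their neighbours rather than counted automatically as donor. In a well-covered region, a long segment is supported by many informative markers. Residual errors might blur individual breakpoints or slightly alter the frequency, but they will not change the overall picture.

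The plot will show a clear, broad peak reaching about 60% donor frequency at or near the dwarfing gene, assuming the lines are essentially homozygous. It will slope down over several megabases towards a background of a few percent, falling more slowly where recombination is low or another selected locus is linked. The peak will identify the retained region convincingly, although its highest marker need not lie within the gene itself.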